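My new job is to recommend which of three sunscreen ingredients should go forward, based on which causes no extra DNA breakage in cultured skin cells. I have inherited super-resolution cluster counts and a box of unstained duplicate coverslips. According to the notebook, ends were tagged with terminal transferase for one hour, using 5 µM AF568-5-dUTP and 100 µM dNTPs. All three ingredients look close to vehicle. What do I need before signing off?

I need to know that breaks would have shown up. Those abundant natural dNTPs probably outran the bulky dye nucleotide, leaving an unknown share of ends unlit, so low counts cannot clear anything. I'll stain the duplicates for 12 hours at 37 °C with 50 µM dye-dUTP and just 10 µM total dNTPs. Since support for these settings is only qualitative, I'll also vary time and dNTPs on deliberately damaged cells, checking that counts above background level off and enzyme-free controls stay low. Then I can compare the ingredients.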